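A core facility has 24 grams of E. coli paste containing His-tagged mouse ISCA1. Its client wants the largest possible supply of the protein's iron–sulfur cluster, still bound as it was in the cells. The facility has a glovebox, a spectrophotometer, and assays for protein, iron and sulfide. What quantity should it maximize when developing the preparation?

A cluster reaches the final tube only if its protein stays soluble and keeps hold of it. Let n be moles of soluble monomer, with f irons and s sulfides per monomer. One [2Fe–2S] per dimer corresponds to f = s = 1. The scarcer component limits occupancy, and there are n/2 dimers, so cluster yield is

Y = n × min(f, s) / 2.

Choosing the glovebox automatically attends to occupancy while ignoring n. That works for ISCA2, but ISCA1 can precipitate there, driving Y toward zero, whereas air can leave it soluble with transferable cluster at nearly full occupancy. This is not found everywhere, so measure both routes using 12 grams each and identical buffers.

However, Y contains no information about cluster type or binding site, and oxygen can change either. Matching UV-visible spectra are therefore a precondition for choosing the larger Y. Unequal spectra make anaerobic purification the default, whatever the yields. If only air delivers protein, identity needs outside evidence, such as Mössbauer spectra of induced versus uninduced ⁵⁷Fe-labeled cells.

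Nothing in this argument concerns subsequent transfer reactions, which remain anaerobic.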